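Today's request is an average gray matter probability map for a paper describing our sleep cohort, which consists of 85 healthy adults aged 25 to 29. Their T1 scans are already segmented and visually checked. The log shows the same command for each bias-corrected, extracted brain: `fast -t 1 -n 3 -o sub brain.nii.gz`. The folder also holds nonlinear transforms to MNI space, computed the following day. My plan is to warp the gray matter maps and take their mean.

I'll apply each saved transform to its gray matter partial volume map, check the alignment and average, as planned. Such a mean can inherit bias from MNI priors when FAST has used them, even just for initialization, because every input then shares a similar error. That would call for segmenting again without priors.

Here the logged command has no `-a`, `-A` or `-P`, so these segmentations are already prior-free. MNI space entered only afterward, as a destination for the finished maps, and could not have influenced the labels. Nothing needs rerunning.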